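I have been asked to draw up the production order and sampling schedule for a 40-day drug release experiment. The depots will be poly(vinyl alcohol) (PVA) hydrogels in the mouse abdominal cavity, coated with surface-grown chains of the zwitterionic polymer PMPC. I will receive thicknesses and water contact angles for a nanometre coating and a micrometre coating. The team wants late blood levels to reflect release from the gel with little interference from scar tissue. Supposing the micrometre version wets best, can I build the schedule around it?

A quick order based on wetting would commit us to the most heavily scarred depot, and we could then mistake slow passage through a capsule for slow release from the gel. In the mouse abdomen, PVA with micrometre PMPC wets perfectly but acquires a capsule several times thicker than bare PVA does. Nanometre PMPC hardly improves wetting and prevents encapsulation at 40 days.

So the coating has to be settled before the schedule. I will request a short brush, grown with 50 mM of the free initiator 2-hydroxyethyl 2-bromoisobutyrate per 500 mM monomer, for nominally ten repeat units. The acceptance test will be surface phosphorus, because a contact angle specification could reject a properly coated batch.

I cannot tell from surface data how much a capsule would hold back our particular drug, so I will not try to correct for one by calculation. I will budget a roughly 40-day pilot with short-brush, bare and initiator-only depots, scored for capsule frequency and thickness. The full order and sampling schedule will go out once the coated depots have beaten the bare ones.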